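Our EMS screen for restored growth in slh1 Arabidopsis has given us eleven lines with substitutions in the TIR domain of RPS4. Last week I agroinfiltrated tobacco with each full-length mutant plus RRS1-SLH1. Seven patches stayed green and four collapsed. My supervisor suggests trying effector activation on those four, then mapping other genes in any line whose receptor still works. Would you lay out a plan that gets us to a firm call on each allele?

Hold off on mapping until you have tested the TIR domains by themselves. Collapse with an overexpressed pair does not establish that RPS4 is intact, and a defect hidden with one trigger can stay hidden with another. Whether this reflects excess protein or different signaling by the whole complex is unknown.

1. Clone all eleven substitutions into RPS4 residues 1–250 with GFP fused to the C terminus. This is the essential addition, since the wild-type fragment causes death without help.

2. Infiltrate each fragment alone into Nicotiana tabacum. Put wild-type fragment and GFP-only controls on the same leaf, read the patches after about three days, and repeat on independent plants.

3. Repeat the full-length test with RRS1-SLH1, and run RRS1 plus AvrRps4 separately. Do not let wild-type RRS1 into the SLH1 mixture, where it would suppress the response.

4. Sample both fragments and full-length proteins before collapse and immunoblot them. Poor accumulation prevents you from attributing weak death to signaling.

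5. Classify a normally accumulating variant as impaired whenever either format shows a reproducible loss of death. Loss in both gives the firmest call. If one of your four fails only as a fragment, describe it as having a TIR signaling defect that the full-length transient test misses. Treat it as a candidate passenger only if both formats work.

6. Cross lines with conflicting results, and all candidate passengers, to both rrs1 and rrs1 rps4 knockouts. Because slh1 is recessive, these crosses let you test RPS4 without introducing wild-type RRS1. Stunted, defense-expressing offspring from the single knockout and healthy offspring from the double establish that the RPS4 change is responsible.

Those crosses matter because experience with this approach is limited, and the fragment may react to substitutions that Arabidopsis tolerates. A known neutral substitution, if available, will help you check that.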